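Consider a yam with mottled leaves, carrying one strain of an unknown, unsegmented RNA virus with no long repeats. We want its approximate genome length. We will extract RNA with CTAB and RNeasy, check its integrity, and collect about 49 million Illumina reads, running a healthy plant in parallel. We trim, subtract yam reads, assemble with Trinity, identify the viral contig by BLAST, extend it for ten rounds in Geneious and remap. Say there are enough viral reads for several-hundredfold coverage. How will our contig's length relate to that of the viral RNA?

An assembled contig measures the stretch of sequence supported by overlapping reads, so its length needs no calibration against a size standard. With one strain, one segment, no long repeats and several-hundredfold coverage, the interior should assemble without substantial gaps or collapse.

The ends are less well sampled than the interior. Fragmentation, priming and size selection underrepresent terminal bases, and structure or a linked protein may worsen this. Extension in Geneious can recover bases present in the reads, but cannot supply those that never entered the library. The healthy plant does not correct this loss, since it has no viral ends. The likely shortfall is roughly a few to a few tens of nucleotides per end, occasionally more, whereas changing an approximate length of several kilobases would take hundreds. Any poly(A) tail will not be measured reliably.

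Host subtraction could remove genuine viral reads if the yam reference contained a closely matching integrated sequence. That would require near identity over a substantial stretch, which is unlikely for this RNA virus, and remapping the unsubtracted reads would expose it. Conversely, repeated extension could append host or chimeric sequence. A sizeable addition would usually show an abrupt change in coverage, poor read-pair support or matches to the healthy plant's reads, so it is unlikely to survive inspection of the remapping.

The contig should therefore be close to the length of the viral RNA, most likely slightly shorter, and roughly within one or two percent for a genome of several kilobases, excluding any poly(A) tail. It is a sound estimate of approximate genome length and can be reported as a near-complete genome. Terminal mapping by 5′ and 3′ RACE is needed only to establish the exact length.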